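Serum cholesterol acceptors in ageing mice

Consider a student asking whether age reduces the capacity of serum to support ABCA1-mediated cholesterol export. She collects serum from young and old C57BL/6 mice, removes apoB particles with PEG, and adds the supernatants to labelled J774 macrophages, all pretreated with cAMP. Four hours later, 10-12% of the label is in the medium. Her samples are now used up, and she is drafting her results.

These values should be reported as total efflux, with the ABCA1 fraction described as unmeasured and likely minor. With mouse serum, the transporter is expected to carry about a tenth of the signal, or 1 percentage point within a span of 0-2. Interpreting the assay as one would for patients can exaggerate that fraction several times over.

This benchmark is provisional. Testing it, and answering the ageing question, requires new sera on replicate wells both with and without cAMP. The blank-corrected difference, induced minus uninduced, estimates each animal's ABCA1 component.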